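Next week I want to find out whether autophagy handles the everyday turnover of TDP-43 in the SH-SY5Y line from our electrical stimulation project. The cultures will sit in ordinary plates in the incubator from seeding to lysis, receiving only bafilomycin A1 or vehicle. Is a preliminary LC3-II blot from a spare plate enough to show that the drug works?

LC3-II piles up when autophagosomes keep forming while bafilomycin prevents their degradation, which is why a stronger band is evidence of a block. Electrical stimulation can erase that buildup in SH-SY5Y cells, so a resting pilot cannot vouch for pulsed dishes. But these cultures never receive any current. My spare plate will experience the same conditions as my experimental plates, so it is the right test. I'll confirm a clear LC3-II rise over vehicle at my chosen dose and exposure, then measure TDP-43 as planned.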